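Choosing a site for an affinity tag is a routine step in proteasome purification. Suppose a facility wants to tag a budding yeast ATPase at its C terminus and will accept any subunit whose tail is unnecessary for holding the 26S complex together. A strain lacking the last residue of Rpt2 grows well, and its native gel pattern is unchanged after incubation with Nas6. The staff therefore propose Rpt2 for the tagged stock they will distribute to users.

Before declaring a tail dispensable, test a deletion of its whole HbYX motif. A single missing residue exposes the roles of Rpt3 and Rpt5 but leaves that of Rpt2 hidden. Remove Rpt2's final three residues, since enough 26S will remain for analysis. Incubate ATP-containing extract with and without Nas6, alongside wild type, and immunoblot native gels. Expect doubly capped complexes to give way to free regulatory particles, though less markedly than with the other two tails. That response rules out Rpt2 under the facility's criterion, and the tag should go elsewhere.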